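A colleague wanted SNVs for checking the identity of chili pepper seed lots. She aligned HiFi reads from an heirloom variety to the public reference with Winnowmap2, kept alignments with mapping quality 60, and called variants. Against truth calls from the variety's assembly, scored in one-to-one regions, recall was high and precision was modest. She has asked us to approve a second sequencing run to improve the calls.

More sequencing could make this worse. Reads from heirloom-only DNA can pass both of her safeguards by aligning convincingly to related repeats, doing more harm than polyploidy typically does.

She should first realign with minimap2 and compare F1. Winnowmap2 keeps pace in humans but is likely to trail in divergent crops, although pepper needs its own check.

Next, she should generate synthetic 10× and 30× reads from her assembly and benchmark them with and without a filter requiring majority origin in one-to-one regions. If filtering rescues precision and removes any depth penalty, mismapping is the cause.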